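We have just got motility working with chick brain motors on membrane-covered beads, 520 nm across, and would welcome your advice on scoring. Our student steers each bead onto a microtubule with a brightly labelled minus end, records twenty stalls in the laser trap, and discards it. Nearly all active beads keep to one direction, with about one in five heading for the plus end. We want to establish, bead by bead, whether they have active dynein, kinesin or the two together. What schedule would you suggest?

Budget for up to fourteen active placements per bead, with only a few stalls in each. Twenty stalls at one landing keep sampling the motors that happen to face the microtubule, so your present routine can make mixed beads look pure.

At each landing, have your student wait about 45 seconds for pulling and write down its direction. The student should then raise the bead into free solution, block the beam briefly to let it tumble without losing sight of it, and set it back on the original microtubule. Stop early whenever a bead has produced convincing stalls both ways, since it has both motors.

Fourteen comes from your uneven split. A mixed bead conceals one motor through n active placements with probability pⁿ + (1−p)ⁿ. With a plus-ward chance p of 0.2, this first dips below 5% at fourteen. Landings without activity don't count.

The calculation presumes comparable beads and independent landings, and support for the approach comes from simple two-lipid coatings. Measure your own reversal rate, expecting about a third to switch on the second landing if all carry both.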